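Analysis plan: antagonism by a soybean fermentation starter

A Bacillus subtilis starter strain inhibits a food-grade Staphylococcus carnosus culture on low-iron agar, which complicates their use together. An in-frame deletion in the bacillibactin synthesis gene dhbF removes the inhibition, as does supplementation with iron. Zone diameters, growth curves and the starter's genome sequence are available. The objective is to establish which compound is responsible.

Rationale. The existing data establish dependence on dhbF and low iron. Both manipulations shut down bacillibactin synthesis and could also remove another product tied to that pathway. Whether this happens in our starter is unknown, so identification will rest on the isolated compound.

Primary test. We will measure bacillibactin production under the assay conditions, obtain purified material and confirm its purity by HPLC. A dilution series spanning the measured level will be applied to S. carnosus on the original agar. Controls will be solvent alone and iron-saturated bacillibactin. The deciding comparison is between the starter's zone and the zone at a matching dose.

Production versus activity. Both will be measured in several low-iron media, including glucose minimal and casamino acids media. Extracts will share one assay agar, so that changes in indicator sensitivity are not mistaken for changes in output. Any other inactive mutants will be checked for bacillibactin. High production without inhibition will count as evidence that it is insufficient.

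Fractionation. Cells and supernatant from the active medium will be extracted with ethyl acetate. Both phases will be retained, and bacillibactin will be located analytically. Reversed-phase HPLC will finish with a hold at 100% acetonitrile to recover very hydrophobic compounds. All fractions will be assayed beside corresponding fractions from the dhbF mutant.

Other pathways. Candidate clusters in the genome, including those for lipopeptides, will be deleted individually. A reduced but persistent zone will suggest more than one contributor.

Decision rules. Bacillibactin will be named only if it reproduces the inhibition at realistic concentrations and the activity purifies with it. In that case, inactivation by iron loading will support sequestration as the mechanism. Weak inhibition, or inhibition only at excessive doses, will not qualify. If the criteria are unmet, we will report the gene and iron requirements and leave the inhibitor unidentified.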